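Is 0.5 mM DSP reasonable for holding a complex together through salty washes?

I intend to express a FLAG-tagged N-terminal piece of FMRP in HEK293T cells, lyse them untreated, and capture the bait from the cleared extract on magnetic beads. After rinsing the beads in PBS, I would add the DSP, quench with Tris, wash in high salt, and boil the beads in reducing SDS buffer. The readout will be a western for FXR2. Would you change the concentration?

An IP reports only on bait that is still in solution when the extract reaches the antibody. This becomes a problem when DSP goes onto intact cells. In a cultured human line, 0.5–1 mM puts most of an N-terminal FMRP fragment in the debris removed by the clearing spin, so about 10 µM is the starting dose for that kind of experiment.

You are adding DSP after capture. By then, extraction and clearing are over and your bait is already on the beads. The crosslinker cannot affect how well the cells dissolve, and no later clearing spin exists to remove large complexes. Whatever becomes linked to the bait follows the magnet, and the reducing sample buffer then cleaves the disulfide in DSP to release it.

Your concentration is an ordinary one for this job. Add freshly prepared DSP at 0.5 mM to the beads in PBS, mix for 30 minutes at room temperature, and quench for 15 minutes in 20 mM Tris, pH 7.5. Then wash, boil and probe for FXR2 as you intended.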